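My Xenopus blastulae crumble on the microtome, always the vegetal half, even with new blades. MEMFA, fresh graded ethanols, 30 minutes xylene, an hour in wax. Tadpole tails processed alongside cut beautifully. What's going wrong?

Most likely the xylene step is too short and the wax isn't getting into the vegetal half. A blastula is a thick ball of yolk and needs much longer than a thin tail, so good tails only tell you that the reagents and microtome are fine.

- Incomplete clearing and infiltration come first. Clear overnight (12 to 16 hours), checking that the embryos turn translucent, then give an hour in wax at 65°C. Despite xylene's reputation for making tissue brittle, yolky early embryos can cut better this way, perhaps because yolk is slow to release the alcohol that keeps wax out. The best time isn't established, so split a batch and vary only the clearing. If centres stay soft, try three hour-long wax changes at 58 to 60°C, under vacuum if available.
- Residual water gives the same result, even with fresh ethanol, if the steps are short. Use three 30 minute changes of absolute, and go back to ethanol if the xylene clouds.
- Brittle yolk is less likely on your schedule, unless the oven runs hot or the embryos spent weeks in alcohol. Soak the faced block in iced water for 15 to 30 minutes and cut slowly at 10 µm.

To tell them apart, inspect and soak a failed block. A white, soft or sunken centre points to underprocessing, while hard, glassy yolk that cuts better after soaking was too dry. Underprocessed embryos can often be rescued by melting out, going back through xylene to absolute ethanol and reprocessing.

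If they still crumble, halve them after fixation to shorten the diffusion path, or switch to a methacrylate resin such as JB-4.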